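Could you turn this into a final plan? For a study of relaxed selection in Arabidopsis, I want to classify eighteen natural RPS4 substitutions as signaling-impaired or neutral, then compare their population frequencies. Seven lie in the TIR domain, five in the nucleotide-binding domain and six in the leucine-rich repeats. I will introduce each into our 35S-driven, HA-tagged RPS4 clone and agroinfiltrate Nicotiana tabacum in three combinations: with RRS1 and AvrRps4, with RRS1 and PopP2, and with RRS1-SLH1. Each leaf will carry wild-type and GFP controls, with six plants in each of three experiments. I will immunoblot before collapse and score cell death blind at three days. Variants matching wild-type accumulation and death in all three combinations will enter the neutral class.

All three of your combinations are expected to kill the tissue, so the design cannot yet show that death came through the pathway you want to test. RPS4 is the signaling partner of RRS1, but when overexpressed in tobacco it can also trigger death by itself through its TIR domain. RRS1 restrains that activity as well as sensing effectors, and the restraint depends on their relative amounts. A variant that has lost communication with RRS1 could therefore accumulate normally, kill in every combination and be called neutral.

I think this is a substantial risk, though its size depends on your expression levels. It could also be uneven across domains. Would a damaged TIR domain necessarily fail in these assays? All three use abundant full-length receptor and an endpoint that saturates, so their agreement could reflect a shared blind spot. Reasoning only raises that doubt. What can happen with RPS4 was observed experimentally and could not be predicted: some TIR substitutions abolish killing by the isolated domain, yet the full-length receptor still kills under all these triggers. The evidence is thin and the cause unsettled.

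Keep your three combinations, and also build the seven TIR substitutions into GFP-tagged residues 1–250. Express each alone beside the wild-type fragment and GFP, blot before collapse and score at three days. Add an effector-free RRS1 patch for every full-length variant, and report spontaneous killers separately. Reproducibly reduced death in either format, with normal accumulation, counts as a signaling defect, though not necessarily a fitness cost. TIR variants must pass both formats to be provisionally neutral. The other eleven cannot take the fragment test, so describe passes there as having no detected defect.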